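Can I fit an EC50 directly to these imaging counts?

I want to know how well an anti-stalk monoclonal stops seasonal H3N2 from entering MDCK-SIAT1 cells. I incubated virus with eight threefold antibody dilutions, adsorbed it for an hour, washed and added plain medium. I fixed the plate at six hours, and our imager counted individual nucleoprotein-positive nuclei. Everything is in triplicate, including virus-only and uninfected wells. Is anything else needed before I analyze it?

Most people would normalize to the virus-only wells and fit a dose-response curve, and that is correct here.

Washing away a stalk antibody causes trouble when the readout is multicellular foci grown overnight. Those require both entry and spread, and much of the antibody's effect can come from being in the overlay while the virus replicates. Leaving it out of that overlay can badly understate potency.

You fixed at six hours and counted individual nuclei. That is a single-cycle measurement, with no time for a second round of infection to add appreciably to the count. Your antibody was present for the step you want to measure, so go ahead.

1. Check that the monolayers are intact and that positive nuclei in the virus-only wells are sparse enough to be counted separately.
2. Set the positivity threshold from the uninfected wells and apply it across the plate. Subtract their mean count from the other wells. If total cell numbers vary, work with the fraction of nuclei that are positive.
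3. For each well, calculate percent inhibition as 100 × (1 − treated count / mean virus-only count).
4. Fit a four-parameter logistic curve against log antibody concentration, and read off the EC50.
5. Confirm that your dilutions bracket the midpoint and approach both plateaus. If they do not, shift the range and repeat.
6. Repeat on separate days, and report the geometric mean EC50 with a confidence interval calculated on the log scale.

Describe the result as an EC50 for entry inhibition, and state the preincubation, wash and fixation time. It need not match a value from an overnight focus assay with antibody present throughout. Keep the preincubation in future runs, since antibody added after entry cannot tell you how well entry is blocked.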